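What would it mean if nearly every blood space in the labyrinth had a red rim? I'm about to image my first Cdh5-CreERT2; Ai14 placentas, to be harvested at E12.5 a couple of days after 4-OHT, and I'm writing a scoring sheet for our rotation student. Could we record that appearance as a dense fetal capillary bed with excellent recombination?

No, because some of those rims would surround maternal blood. Besides endothelium, this cross labels sinusoidal trophoblast giant cells and the MCT1-positive syncytial layer, so both circulations get red borders. Have your student stain tdTomato together with MCT1 and Endomucin, including a pulsed Cre-negative placenta to reveal background or leak. A Cre-dependent red rim that carries MCT1 but no Endomucin is trophoblast. On the sheet, count only Endomucin-lined spaces as fetal capillaries, and record recombination as the share of that endothelium that is red.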